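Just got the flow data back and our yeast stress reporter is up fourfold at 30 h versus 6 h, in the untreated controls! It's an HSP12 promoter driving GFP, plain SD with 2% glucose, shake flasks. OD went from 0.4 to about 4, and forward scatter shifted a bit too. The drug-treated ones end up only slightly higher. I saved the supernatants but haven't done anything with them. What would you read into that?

Your controls have most likely run out of glucose. HSP12 is strongly induced as glucose falls and PKA activity drops, so a fourfold rise by 30 h is normal, and it could be masking a drug effect. OD 4 is a plausible plateau for SD.

I'd check these in order:

1. Test the supernatants with a glucose strip or kit. Nearly zero at 30 h supports the diauxic shift. Test the treated ones too, since slower cultures may simply reach it later.
2. If plenty of glucose remains, suspect another exhausted nutrient, particularly an auxotrophic supplement, and try doubling it. Check pH as well, though SD normally falls to around 3.
3. Compare GFP within a narrow forward scatter gate on singlets. A small size shift is unlikely to explain fourfold, but include an untagged strain next time because autofluorescence rises in older cultures.

For the repeat, keep cells in log phase overnight so that GFP from the stationary starter dilutes out. Add drug at OD 0.1 to 0.2 and sample at 0, 1, 2 and 4 h, staying below about OD 1. Include vehicle alone and 0.4 M NaCl as a positive control. If the drug needs 30 h, keep diluting into fresh, warm medium containing it. I wouldn't call it inactive from this run.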